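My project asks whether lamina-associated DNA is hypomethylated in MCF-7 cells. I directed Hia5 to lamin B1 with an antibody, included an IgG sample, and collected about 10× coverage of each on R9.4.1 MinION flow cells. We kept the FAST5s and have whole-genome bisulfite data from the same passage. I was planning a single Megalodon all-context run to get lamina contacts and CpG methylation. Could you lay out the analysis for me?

The most important change is to get your CpG calls from Nanopolish or nanoHiMe. Your lamina-associated molecules are rich in 6mA, which disturbs the current around nearby CpGs. Megalodon's all-context model reports both modifications, yet loses much of its CpG accuracy when they coincide. You could mistake those errors for biology or miss a real difference. The two hidden Markov model callers are largely unaffected, even though Nanopolish does not model the added 6mA.

First, basecall both samples in Guppy with the standard high-accuracy model, and map them using minimap2.

Next, link reads to their signal with `nanopolish index` and score CpGs with `nanopolish call-methylation`. Each site, or group of close sites, gets LLR = ln[P(signal | methylated) / P(signal | unmethylated)]. Let M be the number of calls with LLR ≥ 1.5 and U the number with LLR ≤ −1.5. Your methylation fraction is M/(M + U).

Then find lamina contacts by running nanoHiMe on windows of around 50 bp. It will not resolve individual adenines, and shrinking the windows makes calls less reliable. Sweep the cutoff, starting from a conservative LLR of 32. You want the proportion of positive windows within lamin peaks to be well above that in IgG, without discarding too many contacts.

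Combine contacts and CpG calls using read identifiers and positions, and compare methylation on contacting and non-contacting stretches.

Before interpreting the difference, check against bisulfite. At 10×, expect an overall correlation of about 0.8. That number can hide trouble where labelling is dense, so compute correlations and mean nanopore-minus-bisulfite differences separately for lamina domains and the remaining genome.

The evidence here is slim, covers only one Megalodon model and does not say whether it reads too high or too low. Your signed differences will help show whether any apparent hypomethylation comes from the caller.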